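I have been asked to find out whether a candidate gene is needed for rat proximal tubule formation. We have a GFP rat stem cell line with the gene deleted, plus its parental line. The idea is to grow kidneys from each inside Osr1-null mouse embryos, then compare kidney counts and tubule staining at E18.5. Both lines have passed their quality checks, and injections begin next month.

At E18.5 even the parental line could look incapable of making kidneys. Rat cells need to reach about 30–40% of the tail for rescue, and mouse embryos that chimeric seem not to live past E14.5. I will collect at E13.5 to leave some margin.

The tubules will have to develop in a dish. I will grow the rudiments on filters for five to seven days in DMEM containing 10% serum, then stain with LTL and for WT1 and PAX2.

I also need to distinguish a gene requirement from poor colonisation. For every embryo I will log viability, host genotype, kidney count and tail GFP percentage by flow cytometry. Plotting count against percentage, by line and genotype, lets me compare the lines at similar chimerism.

Evidence for the cutoff is thin, so my parental nulls must define ours, between the lowest percentage with kidneys and the highest without. I will give the rescued fraction of live null chimeras above and below it. If the mutant never gets that high, absent kidneys cannot establish a renal role for the gene.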